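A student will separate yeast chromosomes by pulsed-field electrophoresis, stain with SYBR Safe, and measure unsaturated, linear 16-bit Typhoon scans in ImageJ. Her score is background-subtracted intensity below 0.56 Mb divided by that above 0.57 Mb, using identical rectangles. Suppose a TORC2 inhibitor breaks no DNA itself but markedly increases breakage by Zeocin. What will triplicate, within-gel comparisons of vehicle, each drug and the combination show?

If she got the wrong answer despite good control lanes and linear scans, the likeliest cause would be DNA that never reached either rectangle. Very small fragments could diffuse out of the plugs or run off the gel, affecting only the most damaged sample. To hide the enhancement, though, that loss would have to be nearly complete, because breakage also empties her denominator. Fragments of tens to hundreds of kilobases are largely retained under ordinary yeast chromosome conditions, and a lane stripped of its chromosome bands would be obvious.

DNA can also stay in the wells, particularly branched, replicating chromosomes, so a drug that shifts the cell cycle could change how much enters the lane. However, trapping removes both small and large chromosomes, and the within-lane ratio cancels much of the effect. It could nudge the inhibitor-only score, but is unlikely to mimic or erase a marked increase in breakage. She should keep the wells outside the upper rectangle.

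The score also has a natural floor. Intact chromosomes I, VI, III and IX run below 0.56 Mb and make up about a tenth of the genome, so undamaged DNA should give roughly 0.1 to 0.2, or somewhat more if large chromosomes enter poorly. That baseline is shared across treatments and leaves plenty of room for an increase.

She should therefore see similar low scores for vehicle and inhibitor alone, a dose-dependent rise with Zeocin that may be slight at a mild dose, and a clearly higher score for the combination across the triplicates. In that lane, the large bands will fade into a lower smear. The ratio will rank the treatments correctly, although its fold change is not the fold change in break number, since it climbs steeply as the denominator shrinks.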